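A protein biochemist naturally assumes that the cleanest preparation gives the fairest binding test. Yet purified trimers of the scaffold gephyrin form no lasting complex with a shortened form of its partner collybistin in plain buffer. Brain lipids or larger gephyrin oligomers are needed, probably to permit contact between gephyrins. Simplifying a system can remove something on which binding rests.

**Worked case**

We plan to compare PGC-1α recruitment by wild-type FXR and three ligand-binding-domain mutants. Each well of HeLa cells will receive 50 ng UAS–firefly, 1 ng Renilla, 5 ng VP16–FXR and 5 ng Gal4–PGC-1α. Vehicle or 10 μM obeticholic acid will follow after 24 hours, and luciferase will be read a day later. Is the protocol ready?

Here too, a pair is expected to bind with its normal associates largely missing, which favours false negatives. FXR resembles the trimer and PGC-1α resembles collybistin, while the support comes from a different protein, FXR's dimer partner RXR. Endogenous RXR probably cannot keep up with overexpressed FXR. Even the wild type is likely to look unresponsive, leaving nothing against which to judge the mutants.

The protocol should include cotransfected RXR, although Gal4 anchors the complex to DNA. Add about 5 ng of RXRα plasmid carrying neither Gal4 nor VP16. First pilot the wild type with no RXR and several doses, equalising DNA with empty vector and testing vehicle, a strong agonist and a weak one. Select the lowest dose giving clear, reproducible induction, and use it unchanged for every mutant.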